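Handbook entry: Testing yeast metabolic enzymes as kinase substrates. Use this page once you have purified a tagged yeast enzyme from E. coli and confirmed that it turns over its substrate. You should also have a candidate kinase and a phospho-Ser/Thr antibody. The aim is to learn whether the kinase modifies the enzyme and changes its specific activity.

Simply adding kinase can make a regulated enzyme look unregulated, because the bacteria may already have phosphorylated it. How often this happens is unknown.

1. Keep an untreated aliquot to record the starting state.
2. Strip another with lambda phosphatase to free occupied sites. Run a mock to reveal handling losses.
3. Repurify so that phosphatase cannot undo the next step.
4. Give half the stripped enzyme kinase and ATP, since recovery argues against damage.
5. Compare phospho-signal and activity per amount of enzyme. If both fall and return, phosphorylation probably stimulates it.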